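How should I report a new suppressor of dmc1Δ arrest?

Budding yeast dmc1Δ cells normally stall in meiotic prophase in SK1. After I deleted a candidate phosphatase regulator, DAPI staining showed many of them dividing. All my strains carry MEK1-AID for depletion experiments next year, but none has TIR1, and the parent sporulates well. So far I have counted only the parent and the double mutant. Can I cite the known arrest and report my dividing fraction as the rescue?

Best answer: First count two more strains, dmc1Δ MEK1-AID and your double mutant with untagged MEK1. Mek1 maintains this arrest, and a degron alone can leave a protein as much as tenfold scarcer, even without TIR1. Cells that repair their breaks may manage on an amount too small to hold dmc1Δ cells in prophase. Good sporulation and a common background therefore prove little.

Next, complete the set of wild type, both singles and the double, with each MEK1 allele. For each allele, calculate:

Deletion effect = fraction divided in the double − fraction divided in dmc1Δ.

Take the error from independently sporulated cultures. Also compare tagged and native Mek1 at equivalent meiotic stages, without auxin. Use anti-Mek1, since anti-AID misses the native protein.

Bypass with native Mek1 supports your suppressor. Bypass in the tagged single implicates the tag, while bypass requiring both changes is a joint effect. If Mek1 is low, bring it back to normal and see whether arrest returns. If levels and mutant phenotypes match across alleles, interpret the deletion normally.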